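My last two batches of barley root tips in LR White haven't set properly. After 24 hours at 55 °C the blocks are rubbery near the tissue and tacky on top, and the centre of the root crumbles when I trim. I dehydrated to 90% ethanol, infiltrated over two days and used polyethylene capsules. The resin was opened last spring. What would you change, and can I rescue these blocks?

My best bet is oxygen inhibition at the top, plus poor dehydration and infiltration in the root.

1. Switch to gelatin capsules, filled completely and capped, because polyethylene admits oxygen. Cure for 24 hours at a measured 60 °C.
2. Add two 30 minute changes of absolute ethanol. Infiltrate 1 to 2 mm tips through 25, 50 and 75% resin, then three daily changes of pure resin on a rotator.
3. Cure a resin-only gelatin capsule first. If it stays soft, replace the bottle, checking whether the new one needs catalyst added.

To rescue the blocks, trim off the tacky resin, seal them in gelatin capsules with fresh resin and cure for another 24 to 48 hours. Rubbery resin may harden, but crumbly centres rarely recover, so start new roots too.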